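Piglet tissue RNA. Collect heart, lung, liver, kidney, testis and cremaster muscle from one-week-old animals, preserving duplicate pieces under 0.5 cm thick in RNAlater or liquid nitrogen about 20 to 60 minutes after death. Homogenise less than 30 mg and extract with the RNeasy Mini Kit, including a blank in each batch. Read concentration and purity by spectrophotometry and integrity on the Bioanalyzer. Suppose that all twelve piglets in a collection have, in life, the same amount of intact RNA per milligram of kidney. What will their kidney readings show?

The interval before preservation varies by about 40 minutes, so some kidneys spend longer warm and without circulation. For that to separate the readings, a substantial share of their RNA would have to break down within the hour. In intact kidney, however, RNases remain largely compartmentalised at first, and the ribosomal RNA that dominates these measurements generally decays over many hours. Some short-lived messages may change, but all mRNA together makes up only a few per cent of the total. Lightly nicked RNA also still binds the column and absorbs at 260 nm. The delay should at most slightly lower integrity, with any effect on yield lost in ordinary extraction scatter.

All twelve kidneys should therefore give similar yields per milligram, with some variation from weighing, homogenisation and column recovery. Raw concentrations will follow the mass loaded and the elution volume. Expect 260/280 ratios near 2.0, distinct 18S and 28S peaks, and integrity numbers of roughly 8 or above with either preservation method. The blanks should show essentially no RNA.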